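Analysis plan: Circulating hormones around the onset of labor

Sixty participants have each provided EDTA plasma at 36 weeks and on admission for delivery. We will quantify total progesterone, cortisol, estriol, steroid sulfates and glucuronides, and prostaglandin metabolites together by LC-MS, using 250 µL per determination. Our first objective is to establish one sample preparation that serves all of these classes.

Samples will be digested before protein removal, since precipitation alone can discard bound analytes. Phosphoric acid pretreatment is excluded because it can decrease recovery.

Plasma premixed with internal standards will receive 5 µL of proteinase K (20 mg/mL) and 5 µL of CaCl2 (0.25 M), followed by vigorous shaking for 15 minutes at 37 °C. We will then precipitate with 125 µL of ZnSO4 (0.1 M) and 250 µL of cold methanol. After chilled mixing and centrifugation, 375 µL of supernatant plus 225 µL of water will be applied to conditioned HLB at approximately 25% methanol. Water and 5% acetonitrile washes will precede acetonitrile elution.

Because the benefit is not widely replicated, validation will include undigested controls at three spike levels. Percent recovery will equal 100 times the raw area for a spike added before preparation, divided by that for one added afterwards, corrected for the fraction transferred. We will also compare endogenous yields in pregnant and nonpregnant pools, verify a plateau with digestion time, and run enzyme blanks and reference plasma.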